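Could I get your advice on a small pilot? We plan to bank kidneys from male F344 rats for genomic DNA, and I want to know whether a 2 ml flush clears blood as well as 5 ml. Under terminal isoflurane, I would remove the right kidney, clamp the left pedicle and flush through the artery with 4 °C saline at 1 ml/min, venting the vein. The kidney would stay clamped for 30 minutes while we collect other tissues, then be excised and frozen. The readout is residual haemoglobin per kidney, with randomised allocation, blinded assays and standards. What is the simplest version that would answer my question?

The part of your protocol that draws the eye is the 30 minutes under the clamp. A kidney flushed with a few millilitres of cold saline will soon rewarm inside the animal, so much of that wait is warm ischaemia. That would matter for transcripts, phosphoproteins or metabolites. Genomic DNA is far more durable, and appreciable fragmentation is unlikely in half an hour, so your intended use gives no reason to shorten the wait.

Blood returning during that interval would matter more, since it could erase a difference between volumes. With the pedicle clamped and the flush delivered on the kidney side, though, the main route is closed, and capsular or ureteric vessels should contribute little. Whatever does seep back would also reach your banked kidneys, so keeping the hold makes the pilot representative.

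Cold saline can constrict vessels and leave patches poorly cleared, and at a fixed flow the larger volume also takes five minutes instead of two. Neither spoils the comparison, because you are choosing between those complete procedures. The vascular space of a rat kidney is only a fraction of a millilitre, so even 2 ml exchanges it several times, and the vented vein gives the fluid a way out. It is quite plausible that the smaller flush will be enough.

Finally, saline can swell the tissue, which would dilute haemoglobin expressed per gram and flatter the longer flush. Your measurement per kidney avoids that, while using one sex and strain, with random allocation, should keep size differences from favouring either group.

I would run the two arms just as you describe, with about six rats each as a reasonable pilot size and one left kidney value per animal. Decide beforehand how much extra haemoglobin you could accept, and adopt 2 ml if the confidence interval for the difference stays below that margin. I am fairly sure this will give you a usable answer without additional groups or assays.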